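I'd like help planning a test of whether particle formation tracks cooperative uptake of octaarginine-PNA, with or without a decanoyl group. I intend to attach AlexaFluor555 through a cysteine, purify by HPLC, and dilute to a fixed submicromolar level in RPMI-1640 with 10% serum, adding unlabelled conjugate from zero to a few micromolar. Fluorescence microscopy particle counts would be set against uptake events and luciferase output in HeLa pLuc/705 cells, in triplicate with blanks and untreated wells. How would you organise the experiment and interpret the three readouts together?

Run both conjugates through the same six to eight total concentrations, splitting each preparation between cell-free particle counting, uptake imaging and luciferase wells. Keep preincubation and imaging settings fixed, image live cells over the first few hours, and read luciferase at about 24 hours, normalised to protein and alongside viability. Repeat on three separate days.

The fixed tracer makes this informative. Independent uptake should leave cellular fluorescence flat as unlabelled conjugate rises, competition should lower it, and cooperativity should raise it. If particles and tracer uptake climb at the same concentration, and decanoylation shifts both together, particle formation tracks cooperative uptake, although that does not establish cause. Rising uptake without particles suggests a membrane process or assemblies too small to see.

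Luciferase reports nuclear splice correction by all the PNA, so look for a steeper than proportional rise. Uptake without luciferase suggests endosomal trapping.

The dye could alter the tracer's behaviour, but its concentration is constant and both series share it, so it is unlikely to create a threshold driven by unlabelled material.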